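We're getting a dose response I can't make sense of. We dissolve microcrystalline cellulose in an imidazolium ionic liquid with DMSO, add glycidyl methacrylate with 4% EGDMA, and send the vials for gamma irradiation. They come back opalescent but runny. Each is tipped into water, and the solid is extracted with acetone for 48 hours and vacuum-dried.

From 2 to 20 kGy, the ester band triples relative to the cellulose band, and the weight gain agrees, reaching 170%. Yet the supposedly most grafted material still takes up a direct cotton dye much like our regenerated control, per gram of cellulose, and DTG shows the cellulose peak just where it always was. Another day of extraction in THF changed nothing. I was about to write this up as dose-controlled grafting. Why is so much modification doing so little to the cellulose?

Most likely, much of your gain is separate, EGDMA-crosslinked poly(GMA) microgel. Radiation starts chains throughout the liquid, and opalescent but runny suggests dispersed particles. Water traps them in the regenerating cellulose, and neither acetone nor THF can dissolve them. Mass and ester signal then rise together with dose while the cellulose stays largely unchanged.

The alternative is a few long grafts, which also leave most of the cellulose untouched, so dyeing and DTG can't decide it.

Try separating a vial before adding water. Dilute it about fivefold with your ionic liquid/DMSO, centrifuge hard and filter the supernatant. A washed pellet rich in ester and poor in cellulose supports microgel. Particles in your system may be too fine to settle, so check that the liquid clears. Then precipitate and extract it, and compare its band ratio with unseparated material.

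Also irradiate the mixture without cellulose at 20 kGy, add inhibitor, then blend in unirradiated cellulose solution and work up as usual. A similar gain and ester band would show that trapping can account for your result. With only dry product, try cellulase alongside your regenerated control and look for particles in the residue by SEM.

For the next series, separate every vial and see how much dose response remains in the soluble fraction. If separation fails, omit EGDMA so that homopolymer is extractable, though that changes the reaction. Keep the blend control either way, since fine gel can persist and radiation itself can crosslink. If little polymer remains, try pre-irradiating solid cellulose under nitrogen before adding degassed GMA. For now, describe the result as dose-dependent polymer incorporation.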